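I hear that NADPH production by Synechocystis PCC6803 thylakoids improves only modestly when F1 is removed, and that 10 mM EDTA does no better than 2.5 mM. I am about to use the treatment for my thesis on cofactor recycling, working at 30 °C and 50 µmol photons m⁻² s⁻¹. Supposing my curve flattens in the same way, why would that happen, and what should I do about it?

The curve does flatten under those conditions, about a third above the untreated rate, but the reason remains open. Higher EDTA might uncouple more while also removing more phycobilisomes, so that the two changes cancel. Alternatively, 2.5 mM might already provide enough uncoupling. Present both as possibilities in your thesis. The initial rise probably reflects protons escaping through Fo.

You can be definite about what limits membranes stripped at 10 mM. They lack phycobilisomes, their light-collecting antennae, and run about twice as fast once these are returned. Stopping at the plateau therefore costs you around half the available rate.

After stripping, wash twice with 10 mM MgCl₂ in place of EDTA. Mix in purified phycobilisomes at 18 µg phycocyanin plus 9 µg allophycocyanin for each 5 µg chlorophyll in a milliliter. Let them attach for 20 minutes at room temperature, away from light, and pellet. Do likewise for the unstripped reference, which also gets faster.

The remedy doesn't depend on explaining the plateau, so use 10 mM EDTA and report your rates after reconstitution.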